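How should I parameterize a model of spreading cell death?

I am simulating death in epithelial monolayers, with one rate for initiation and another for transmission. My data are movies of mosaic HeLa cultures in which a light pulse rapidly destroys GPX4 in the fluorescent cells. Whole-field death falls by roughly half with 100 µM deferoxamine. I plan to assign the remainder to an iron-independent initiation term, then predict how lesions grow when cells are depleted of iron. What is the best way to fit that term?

Best answer: Establish that the term exists before fitting it. Deferoxamine penetrates cells poorly. After an abrupt trigger, it can stop transmission while the initiating cells die as usual, even following hours of pretreatment. Those cells probably use internal iron. A whole-field count blends the two outcomes into an apparent partial rescue, so your model could acquire a pathway the cells do not have.

Collect the inputs this way:

1. Prepare the membrane-permeable chelator 2,2′-bipyridyl at 15.6 mg/mL in DMSO (100 mM). A 1:1000 dilution gives the working concentration of 100 µM. This is the decisive condition.
2. Find how long unilluminated cultures tolerate it. Reduce the dose or recording time if they suffer.
3. Set up separate wells with bipyridyl, 0.1% DMSO and 100 µM deferoxamine. The last tests whether transmission needs extracellular iron.
4. Dose before the pulse and maintain treatment throughout. A 30–60 minute lead is reasonable, though not optimized.
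5. Include 3–5 µM ferrostatin-1 wells to corroborate ferroptosis, because bipyridyl is not specific for iron. Dose these beforehand too, as late addition may save only neighbors.
6. Verify that GPX4 still disappears under chelation, and measure light damage with a construct lacking the degron.
7. Classify cells as expressing or nonexpressing before the pulse destroys the fluorescent tag.
8. Plot each class's percent death against time, and compare areas under the curves across treatments.

Fit initiation from the expressing cells and transmission from their neighbors. If bipyridyl suppresses initiation, model it as iron dependent, whatever deferoxamine does.

Treat this pattern as something to verify in your own monolayers, because it has little replication and other groups' findings are mixed. The iron's location is inferred from chelator permeability, so label any inside and outside compartments as model assumptions.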